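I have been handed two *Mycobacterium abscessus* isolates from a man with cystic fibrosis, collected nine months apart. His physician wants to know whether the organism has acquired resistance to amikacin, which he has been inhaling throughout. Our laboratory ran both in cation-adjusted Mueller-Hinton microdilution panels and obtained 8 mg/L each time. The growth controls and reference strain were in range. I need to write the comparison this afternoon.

Before signing, I ask myself whether a flat broth MIC could be concealing anything. I know that it can in this species when the drug is durlobactam. There, loss of the cell wall enzyme PonA1 can send the agar MIC up more than sixteenfold with little or no movement in liquid, and I would want the pair retested on agar.

This request is about amikacin, however. It acts on the ribosome, and the usual acquired resistance, a change in the 16S rRNA gene, shows up plainly as a very high broth MIC. Microdilution is the standard test for it, and the interpretive breakpoints were set for that format. The durlobactam problem gives me no reason to switch.

So I will proceed normally. The controls passed, the ratio is 8 divided by 8, or one, and both values lie in the susceptible range. I will report that both isolates are susceptible to amikacin, with no evidence of acquired resistance. I am ordering no extra plates, and we can test again if later cultures remain positive.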